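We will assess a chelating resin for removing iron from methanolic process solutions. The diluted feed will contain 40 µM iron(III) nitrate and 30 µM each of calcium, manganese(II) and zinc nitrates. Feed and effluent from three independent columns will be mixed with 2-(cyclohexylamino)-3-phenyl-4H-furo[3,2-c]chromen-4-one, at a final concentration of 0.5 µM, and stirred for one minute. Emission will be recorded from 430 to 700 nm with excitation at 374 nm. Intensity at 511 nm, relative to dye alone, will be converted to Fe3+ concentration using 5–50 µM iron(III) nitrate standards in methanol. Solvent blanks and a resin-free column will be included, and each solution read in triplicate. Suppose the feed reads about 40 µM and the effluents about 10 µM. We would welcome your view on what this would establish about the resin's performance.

The assay infers iron from quenching of the dye, so removal should appear as a recovery of emission at 511 nm. Both readings lie within the 5–50 µM calibration range, and the standards use the same solvent and iron salt as the feed. The resin-free column accounts for losses to the apparatus, and the three independent columns test reproducibility.

Because the standards contain only iron, it is reasonable to ask whether calcium, manganese and zinc could occupy the dye, prevent quenching and make the effluent look cleaner than it is. To do so, they would have to tie up a substantial share of the dye at 30 µM each. That is chemically unlikely, since these divalent ions generally bind neutral oxygen and nitrogen donors of this kind much more weakly than Fe3+ does.

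More directly, the feed tests this possibility. It contains a known 40 µM of iron alongside all three ions, and it reads about 40 µM. Appreciable competition would have made it read low. The ratio of other metals to iron may be higher in the effluent, but with only 0.5 µM dye, the metals are in large excess and the competitors' effect depends on their own concentrations. Those will stay the same or fall on passage through the resin. Competition that is negligible in the feed therefore cannot explain an apparent fourfold drop.

Provided the resin-free effluent stays near the feed value, the result would establish that the resin lowers Fe3+ from about 40 to about 10 µM in this mixed-metal methanolic feed. That is roughly 75% removal, or 30 µmol per litre treated, at the flow rate and loading tested.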